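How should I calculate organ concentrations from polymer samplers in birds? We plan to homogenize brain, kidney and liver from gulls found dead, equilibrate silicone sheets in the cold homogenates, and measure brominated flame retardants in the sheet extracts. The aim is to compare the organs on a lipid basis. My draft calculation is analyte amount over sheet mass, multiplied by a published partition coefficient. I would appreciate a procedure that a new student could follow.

Your calculation credits everything in the extract to the polymer. But silicone also absorbs lipid, and that lipid carries contaminants. With a partition coefficient of 23, each 1% of weight gained as equilibrated lipid inflates the result by 23%.

Expect the gain to vary among gull organs, and measure it. In thawed marine mammal homogenates at 4 °C, it averages about 1% with wide scatter, and brain gives about half the gain of kidney despite being fattier. Perhaps brain's membrane lipids enter silicone less easily than storage fats, or perhaps organs leave unequal amounts of water or residue behind. Neither account has the edge, which makes step 4 important.

1. Weigh every clean, dry sheet on a microbalance and record its mass, m. A 100 mg sheet may gain just 0.3 mg.
2. Equilibrate with enough tissue to keep depletion below 5%. One schedule you could borrow uses sheets 125–350 µm thick at 4 °C, relocated eight to ten times daily for seven to nine days. Confirm that it suffices for your compounds.
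3. Wipe each sheet, rinse it briefly with water, dry it and reweigh it before extraction. Calculate f = (final mass − m) / m.
4. Do this first on triplicate sheets and blanks for each organ. See whether the gain exceeds weighing noise and agrees with the lipid you can extract from the sheets, after subtracting blanks.
5. If it does, calculate the polymer concentration as C = A / [m(1 + Kf)]. A is the blank-corrected analyte amount, and K is the compound's lipid/silicone partition coefficient, for which 23 is only a crude stand-in.
6. Multiply C by K for the lipid-based concentration.

Have your student start with individual gains and change to organ means if weighing noise swamps them. Hold the full set of gulls until the pilot is finished.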